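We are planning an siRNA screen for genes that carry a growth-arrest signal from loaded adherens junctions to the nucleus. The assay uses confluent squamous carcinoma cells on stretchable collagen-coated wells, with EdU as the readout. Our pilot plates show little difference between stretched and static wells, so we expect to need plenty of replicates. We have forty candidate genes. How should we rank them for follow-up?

A ranking needs a junctional response that knockdowns can remove, and extra replicates may not provide one. Stretch can also engage focal adhesion kinase (FAK), even in crowded cells nearly devoid of focal adhesions. Its push toward proliferation can cancel the arrest, and your hits could then reflect matrix signaling.

First validate the assay with FAK suppressed. Dose stretched and static wells with PF-573228, initially 10 µM, two hours early and throughout eight hours of 20% stretch, labeling during the final two. Include vehicle, drug alone, and drug with either nontargeting or α-catenin siRNA. Check that the drug eliminates a stretch-driven increase in basal FAK phospho-Tyr925.

Define R as the stretched EdU fraction divided by the matched static fraction. Proceed if, over at least four experiments, the drug brings R below one and α-catenin depletion restores it. This check matters because labs have obtained differing results, and some epithelia proliferate under junctional load.

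Then screen under the same inhibition, ranking genes by log R(candidate) − log R(nontargeting). Retest the leaders with FAK blocked another way.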